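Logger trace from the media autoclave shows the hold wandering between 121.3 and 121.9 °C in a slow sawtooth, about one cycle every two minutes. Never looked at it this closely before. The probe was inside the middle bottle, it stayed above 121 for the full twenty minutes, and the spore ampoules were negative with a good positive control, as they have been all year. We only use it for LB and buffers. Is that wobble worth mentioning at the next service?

No, that wobble is normal, and you can carry on using the autoclave as you are. A slow, regular sawtooth is just the controller switching the heater or steam valve on and off around its set point, and a swing of 0.6 °C is comfortably inside the usual allowance of 121 to 124 °C.

What matters is that the liquid itself stayed above 121 °C for the full twenty minutes, and you measured that in a sensible place, inside the middle bottle. A year of negative ampoules with good positive controls backs it up. LB and ordinary buffers won't be affected by the extra fraction of a degree.

Save the trace with a note of the bottle sizes, fill volumes and probe position, because it makes a handy baseline for comparing with a similar load after the next service. It would only become worth raising if later traces dipped below 121 °C during the hold, swung noticeably wider or took much longer to reach temperature.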